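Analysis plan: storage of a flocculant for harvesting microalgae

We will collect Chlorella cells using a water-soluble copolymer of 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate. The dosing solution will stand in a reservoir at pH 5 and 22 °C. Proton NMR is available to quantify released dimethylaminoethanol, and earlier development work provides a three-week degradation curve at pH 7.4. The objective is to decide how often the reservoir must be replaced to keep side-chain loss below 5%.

Rates will be measured at pH 5, because acidification slows this hydrolysis only about seven- to twentyfold, far short of the 250-fold implied by hydroxide concentration. We will measure the released fraction x immediately, repeatedly on day one, then daily for at least a week, checking pH throughout. Fitting −ln(1 − x) against time will give fast and slow slopes, k1 and k2, meeting at t1. With B = −ln(0.95) less starting hydrolysis, replacement is due at B/k1 if B ≤ k1·t1, and otherwise at t1 + (B − k1·t1)/k2, using upper confidence bounds. We expect an interval of days.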